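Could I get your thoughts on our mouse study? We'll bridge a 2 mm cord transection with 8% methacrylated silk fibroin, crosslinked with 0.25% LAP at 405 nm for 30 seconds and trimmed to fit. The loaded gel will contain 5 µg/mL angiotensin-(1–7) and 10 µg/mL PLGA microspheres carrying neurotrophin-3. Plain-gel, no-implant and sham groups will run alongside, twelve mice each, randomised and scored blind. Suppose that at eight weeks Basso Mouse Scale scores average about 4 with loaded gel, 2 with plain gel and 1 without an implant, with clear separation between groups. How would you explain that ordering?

The payload begins in a solution containing 80 mg/mL fibroin. Peptide and microspheres together add 15 µg/mL, about 0.02% of that mass. To make plain gel a poor physical control, they would have to alter curing, swelling or stiffness enough to produce two locomotor points. At this loading they should neither screen much light nor consume much initiator, so that explanation is implausible.

Next come curing, trimming and release. Radicals may oxidise some peptide or attach it to the silk, while encapsulation partly shelters neurotrophin-3. Trimming discards material without changing its concentration. An implant of roughly 5 µL would hold about 25 ng of angiotensin-(1–7) and 50 ng of microspheres, only a fraction of which is neurotrophin-3. The small peptide should diffuse out and be degraded early, whereas the protein should emerge more slowly. These amounts limit action to the vicinity of the lesion, but both agents work at low concentrations. Near-total loss would leave loaded and plain gels performing alike, contrary to the supposed result.

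The last step converts tissue effects into a score. Circuits below a complete transection can generate hindlimb movement, and neurotrophin-3 can influence them. This could contribute appreciably, so the scores show better function without proving that axons crossed the gap. Tracing or retransection would address that separate claim.

The likeliest explanation is a scaffold benefit with a further benefit from its payload. An empty gap fills with scar and permits only slight ankle movement, scoring 1. Plain gel supports the stumps and provides a surface for ingrowth, allowing extensive ankle movement, scoring 2. Loaded gel plausibly adds early damping of inflammation through angiotensin-(1–7) and longer support for neurons and sprouting through neurotrophin-3, allowing occasional plantar stepping, scoring 4. Shams should remain near 9. The extra gain belongs to the combined payload, since these groups cannot separate the components or demonstrate synergy.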